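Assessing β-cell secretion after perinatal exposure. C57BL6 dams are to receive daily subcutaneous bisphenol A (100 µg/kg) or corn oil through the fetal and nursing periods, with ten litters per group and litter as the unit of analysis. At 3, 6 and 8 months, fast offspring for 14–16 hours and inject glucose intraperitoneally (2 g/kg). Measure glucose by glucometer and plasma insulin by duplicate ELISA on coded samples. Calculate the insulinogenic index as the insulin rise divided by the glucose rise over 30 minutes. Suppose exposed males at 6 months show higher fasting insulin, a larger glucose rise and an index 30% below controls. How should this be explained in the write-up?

The insulinogenic index measures how much extra insulin appears in the circulation per unit rise in glucose. Plasma insulin reflects secretion and clearance, while the glucose rise also depends on tissue uptake and liver output, so the index describes how well β-cells meet demand in the whole animal.

Higher fasting insulin suggests that exposed males are insulin resistant. Could that alone explain the lower index? Resistance enlarges the glucose rise, but β-cells that are compensating adequately release more insulin for a given glucose stimulus. Resistance also tends to reduce insulin clearance. Both changes push the index up, so a 30% fall alongside worse glucose tolerance still indicates that secretion is failing to keep pace. Absolute output need not have fallen, since an unchanged insulin rise with a roughly 43% larger glucose rise gives the same ratio.

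Provided the differences hold in the litter-level analysis, write: "At 6 months, perinatally exposed males showed fasting hyperinsulinaemia, impaired glucose tolerance and a 30% lower insulinogenic index, consistent with insulin resistance and inadequate β-cell compensation."

Give the insulin and glucose increments separately beside the index, with confidence intervals and body weights, and use the 3- and 8-month results to describe onset and persistence. Keep the claim to the secretory response in vivo. Attributing it to a defect within the islets would be a further question, addressed by stimulating isolated islets at fixed glucose concentrations.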